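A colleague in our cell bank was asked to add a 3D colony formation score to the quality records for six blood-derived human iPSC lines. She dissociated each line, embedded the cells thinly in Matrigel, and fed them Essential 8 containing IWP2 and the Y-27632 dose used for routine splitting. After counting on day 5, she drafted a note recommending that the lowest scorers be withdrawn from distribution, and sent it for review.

No line should be withdrawn on these counts. The assay borrowed its survival support from flat culture, whereas lone cells in a gel can die in large numbers even with ROCK inhibited. A sound line could therefore score badly.

The assay should be repeated with serum albumin, which Essential 8 lacks, present together with Y-27632 from the moment of resuspension. A 50 mL batch needs 500 mg albumin (1%), sterile filtration, and 50 µL each of 10 mM Y-27632 and 2 mM IWP2, giving 10 µM and 2 µM. This should protect cells about as well as 10% CloneR. She should embed 3,000 cells per dish in equal parts of this medium and Matrigel, overlay the set gel with 3 mL, and omit albumin from the next day's feed. The score is day 5 colonies as a percentage of cells seeded.

The benefit has not been consistent across laboratories and may depend on prior adaptation to 3D growth. She should verify it for each line in triplicate against either additive alone and CloneR.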